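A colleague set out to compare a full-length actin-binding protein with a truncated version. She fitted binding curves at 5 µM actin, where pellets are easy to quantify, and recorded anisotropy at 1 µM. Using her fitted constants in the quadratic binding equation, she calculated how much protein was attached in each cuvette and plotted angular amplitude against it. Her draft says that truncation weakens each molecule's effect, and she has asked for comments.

As written, the draft could mistake fewer bound molecules for weaker ones. If the truncated protein reaches half its calculated occupancy, its effect per molecule comes out half as large as it should, and its cooperativity shrinks about as much. The quadratic equation properly handles depletion, but it still assumes that apparent Kd and Bmax survive a fivefold dilution of actin. That can be true of one construct and false of a close relative.

She should repeat the cosedimentation for both proteins at 1 µM actin, scaling 40 µl reactions to 200 µl. The label, phalloidin, buffer, temperature and titration range should all follow the anisotropy experiment. She should then replot amplitude against the measured molecules per protomer, v, and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. This separates the full change from bare to saturated actin, θ0 − θsat, from its approximate spread in protomers, n.

Her conclusion may survive. Such discrepancies are sparsely documented and unexplained, so simply halving her occupancies would be unjustified. Drawing the calculated curves over the new measurements will settle it.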